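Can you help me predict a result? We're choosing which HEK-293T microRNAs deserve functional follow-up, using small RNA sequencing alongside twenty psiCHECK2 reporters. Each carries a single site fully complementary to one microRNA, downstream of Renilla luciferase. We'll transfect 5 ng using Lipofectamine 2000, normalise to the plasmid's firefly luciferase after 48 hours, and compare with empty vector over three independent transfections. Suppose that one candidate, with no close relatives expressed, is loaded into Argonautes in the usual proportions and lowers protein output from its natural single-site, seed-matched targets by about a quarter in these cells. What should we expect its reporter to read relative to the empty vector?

A seed match recruits Argonaute and its partners to promote deadenylation and inhibit translation, which usually gives modest repression from one site. Full complementarity also lets Ago2 cleave the transcript, release the pieces and act again. Your candidate is normally loaded, so a good share will be in Ago2, and its effect on natural targets shows that enough is present to find and occupy sites.

Could an artificial site be less sensitive and hide that activity? It would have to be folded away, or the reporter would have to swamp the microRNA. Neither is likely with a short insert and only 5 ng of plasmid. The site also contains the seed match and adds cleavage, so the difference favours greater sensitivity. With no close relatives expressed, the response can be assigned to this candidate.

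The exact value depends on abundance and site context, but expect clear repression, stronger than the 25% on natural targets. As a rough estimate, normalised Renilla should read 0.1 to 0.4 of the empty vector.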